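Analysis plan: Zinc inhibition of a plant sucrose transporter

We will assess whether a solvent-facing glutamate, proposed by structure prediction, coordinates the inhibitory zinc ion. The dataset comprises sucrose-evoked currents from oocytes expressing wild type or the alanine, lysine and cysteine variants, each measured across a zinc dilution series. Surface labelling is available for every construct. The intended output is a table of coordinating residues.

The alanine comparison will be primary, provided expression and activity are adequate. If potency and depth of inhibition match wild type, we will enter "unnecessary for inhibition, contact doubtful", allowing that some sites withstand ligand loss. Modest lysine or cysteine effects will not upgrade this entry, because both can occur at non-coordinating positions. We will instead re-examine the prediction, mutate competing candidates and seek zinc-bound structural evidence. Because laboratories report mixed outcomes, the analyst must check this rule against each candidate's mutants and any experimentally determined distances to zinc.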